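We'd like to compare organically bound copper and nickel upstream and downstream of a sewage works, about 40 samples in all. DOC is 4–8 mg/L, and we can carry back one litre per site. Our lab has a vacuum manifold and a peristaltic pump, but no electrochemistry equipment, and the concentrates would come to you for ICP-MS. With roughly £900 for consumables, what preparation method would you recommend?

I would use solid-phase extraction on 1 g PPL cartridges at pH 2. Acid dissociates some complexes, but retains so much more organic matter that fresh river water gives roughly twice the copper and nickel it would at pH 8. Sixty cartridges should cost roughly £400 to £500, covering samples, blanks and replicates and leaving the rest for filters, bottles and reagents, but get a quote.

Filter at 0.45 µm into acid-washed bottles, keep cold and extract within 48 hours. Reserve 50 mL for dissolved metals and 40 mL for DOC. Wash each cartridge with 10 mL each of methanol and 0.01 M HCl. Acidify 500 mL to pH 2 with trace metal grade HCl, pump it through at 5 mL/min, rinse with 10 mL of 0.01 M HCl, dry and elute with 8 mL methanol. Evaporate, digest in a little nitric acid and send it to us in 5 mL of 2% acid.

Report the result as PPL-extractable metal at pH 2, because acid can alter speciation and hydrophilic complexes escape. That matters downstream, where nickel is often bound to EDTA from the effluent. Pilot one upstream and downstream pair first at both pH 2 and natural pH, since effluent ligands may respond differently, and include five procedural blanks overall.

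If recovery is tiny, or strong complexation is your main interest, pass spare unacidified filtrate through calcium-form Chelex and measure what escapes. That includes EDTA complexes, though also some colloidal metal. Ultrafiltration is better if size matters, but would stretch your budget. Whichever you use, sample each pair on the same day and record pH.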